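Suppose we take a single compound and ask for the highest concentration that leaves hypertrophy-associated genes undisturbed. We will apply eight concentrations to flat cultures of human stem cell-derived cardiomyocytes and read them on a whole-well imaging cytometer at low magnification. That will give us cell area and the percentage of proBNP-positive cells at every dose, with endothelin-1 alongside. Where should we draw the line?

You may want to draw it just below the first dose that changes the images. But a two- to fivefold rise in NPPA or NPPB can leave both of those readouts flat. That is known for protein kinase C modulators in one human line imaged at 10x. With our cytometer and our doses, it is something we must check for. And a handsome endothelin-1 response only tells us that we can see a strong stimulus.

So we give the apparently quiet doses a second measurement. Put about 500,000 cells in each well of a 12-well plate, and treat for 24 hours beside vehicle and 100 nM endothelin-1. Run qPCR for NPPA and NPPB, normalized to ACTB and 18S. Why both? Sometimes only one responds.

Repeat with independent differentiations, and put a confidence interval around each fold change. A provisional rule, still unvalidated, is to accept a dose as inactive only when both upper limits lie under 1.5-fold. Draw your line at the highest dose that passes along with every dose beneath it.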